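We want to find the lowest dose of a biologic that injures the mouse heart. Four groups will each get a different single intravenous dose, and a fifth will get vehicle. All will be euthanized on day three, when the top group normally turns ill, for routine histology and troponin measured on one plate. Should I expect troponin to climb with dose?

Variation between plates would be most people's concern, but you are using only one. What I notice is that you read a triggered process only at its end, when short-lived products may have disappeared. In worm embryos, a replication enzyme that assembles but stays inactive can be gone by mitosis, possibly through instability, and so seems never to have assembled.

Your troponin could similarly have come and gone, probably as release subsides, flattening the curve and making harmful doses look safe. It can be high before mice show anything and normal during illness, while damage persists that routine histology may miss.

Labs get mixed results on whether it falls after 36 hours or holds through 48, so check this at your top dose. Without those data, sample every dose and vehicle at about 24 and 48 hours, adding 6–8 hours if you can.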